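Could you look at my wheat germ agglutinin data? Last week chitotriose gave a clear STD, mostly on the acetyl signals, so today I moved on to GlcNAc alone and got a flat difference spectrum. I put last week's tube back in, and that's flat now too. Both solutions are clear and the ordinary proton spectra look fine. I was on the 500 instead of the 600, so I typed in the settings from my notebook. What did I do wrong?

My best bet is that you copied the saturation frequency in Hz. The same offset lands at a different ppm on the 500 and can miss the protein. Last week's tube going flat points to the setup either way.

Reset on-resonance to last week's ppm value, typically 0 to -1, and off-resonance to 30 or 40 ppm. If it stays flat, recalibrate the 90° pulse and recalculate the saturation power, since power settings don't transfer between probes. Then check for about 2 s of saturation and that the frequencies really alternate. Failing that, return to the 600.

Get chitotriose working before judging GlcNAc. It binds more weakly, in the millimolar range, so try 2 to 5 mM with more scans, watching the acetyl signal.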